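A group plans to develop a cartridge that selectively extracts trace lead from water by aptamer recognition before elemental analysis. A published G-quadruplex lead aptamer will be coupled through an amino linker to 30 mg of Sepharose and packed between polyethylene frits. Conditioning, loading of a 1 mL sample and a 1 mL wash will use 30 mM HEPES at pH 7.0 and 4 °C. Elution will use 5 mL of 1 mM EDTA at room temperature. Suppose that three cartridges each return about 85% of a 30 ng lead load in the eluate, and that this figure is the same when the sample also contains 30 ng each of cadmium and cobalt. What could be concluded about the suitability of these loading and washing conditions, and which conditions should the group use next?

Recovering 85% on three cartridges shows that lead is reproducibly retained and released. Contamination is unlikely to explain so consistent a figure, and the missing fraction could reflect modest breakthrough or incomplete elution. The harder question is what retains the lead.

Aptamer recognition is plausible, because lead can itself fold a G-quadruplex without added potassium. However, 30 mM HEPES at pH 7.0 supplies few competing cations, so lead could also bind to DNA phosphates, residual groups on the Sepharose or the frits. The load is only 30 ng / 207 g/mol ≈ 0.14 nmol, which very few such sites could hold. A 1 mL wash in the same buffer might not dislodge it, and EDTA would release it from either kind of site.

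The cadmium and cobalt result does not settle this. If sites are in excess, all three metals could be retained without any fall in lead recovery. Selectivity depends on where the other two went, which is not stated.

The conditions are therefore adequate for recovery, but have not been shown to support selective aptamer recognition. Competing ions should suppress electrostatic binding. Calcium is a reasonable choice, whereas potassium could compete for the quadruplex channel and acid could disrupt specific binding.

I would keep the loading and elution conditions, and follow the present wash with successive cold HEPES washes containing, for example, 0.1, 1 and 10 mM calcium nitrate. Run identical cartridges carrying a scrambled, non-quadruplex oligonucleotide and blocked Sepharose alone, and measure all three metals in every fraction. Adopt the mildest wash that clears lead from the controls and the other metals from the aptamer cartridge while preserving its lead recovery.

I think appreciable nonspecific retention under the present conditions is more likely than not, but am less sure that washing alone will remove it.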